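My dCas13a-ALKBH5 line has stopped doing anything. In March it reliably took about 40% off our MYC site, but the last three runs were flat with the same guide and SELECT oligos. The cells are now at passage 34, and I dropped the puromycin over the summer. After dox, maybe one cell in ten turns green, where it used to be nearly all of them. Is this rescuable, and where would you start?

Yes, it's probably rescuable. Most likely the editor has been silenced, or non-expressing cells have taken over without puromycin. With one cell in ten expressing, your 40% drop becomes about 4%, which SELECT won't resolve. I'd thaw a vial from March or earlier, return it to puromycin once it has recovered, and check induction before doing another assay.

Meanwhile, split the current cells into no dox, your present dox and freshly made dox at your usual dose and 1 µg/ml, then run flow at 48 hours. Put another well in puromycin at your original dose, alongside parental cells. The results should separate the causes:

• If most cells survive puromycin but stay dark with fresh dox, the inducible promoter or transactivator is probably silenced. Selection alone won't fix that, because resistance usually runs from a separate promoter. Induce for 24 to 48 hours, sort the green cells and expand them without dox.

• If most die in puromycin, cells that lost or silenced the whole cassette have taken over. Reselect for about a week and recheck GFP, sorting if it is still patchy.

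• If fresh dox restores the green cells, the old stock had gone off. This is less likely, but the easiest to fix. Keep aliquots dark at −20 °C and replenish the medium every 48 hours.

Sorted cells often silence again, so use them promptly. If you have no early vial and sorting doesn't hold, remake the line, preferably with piggyBac or a safe-harbour knock-in.

Once at least 80% turn green, repeat SELECT with the non-targeting control, including leftover March RNA if you have it to check the assay. If it's still flat, blot for the full-length fusion and check that the guide cassette is still there, especially if it has its own marker. Then freeze plenty of vials, keep selection on, and go back to a fresh one every ten passages or so.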